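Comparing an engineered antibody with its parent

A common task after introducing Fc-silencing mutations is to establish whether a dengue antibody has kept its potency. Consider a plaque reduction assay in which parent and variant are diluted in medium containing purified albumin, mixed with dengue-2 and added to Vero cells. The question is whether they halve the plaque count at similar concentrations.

An Fc-silenced antibody's performance against enhanced dengue can depend on the immune serum present. In interferon-receptor-deficient mice, some fail with a mouse serum but protect with a human serum, so rejecting candidates in that setting calls for several sera.

These wells contain no immune serum, and the standard comparison is sufficient. Run both dilution series together, normalize to virus-only wells, and fit each half-maximal concentration. Calculate the variant-to-parent ratio across independent runs. If its confidence interval lies within your preset equivalence limits, accept that neutralizing potency is preserved.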